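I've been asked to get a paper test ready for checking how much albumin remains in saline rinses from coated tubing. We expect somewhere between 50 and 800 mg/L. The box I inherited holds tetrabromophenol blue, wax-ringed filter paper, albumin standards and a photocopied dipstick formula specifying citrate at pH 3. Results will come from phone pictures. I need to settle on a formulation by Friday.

That formula would give me a nice yellow blank, but on filter paper I could get two or three times the slope at pH 4. I'll start there, drying 100 mM citrate and 5 mM dye separately. Since the gain isn't firmly established, I'll run pH 3, 4 and 5 together in triplicate and judge red-channel slope, linearity and detection limit at 15 minutes. Then I'll vary the citrate. Too much dulls the response and saline hardly resists it, so I'll try weaker buffer, checking that it stays linear to 800 mg/L.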